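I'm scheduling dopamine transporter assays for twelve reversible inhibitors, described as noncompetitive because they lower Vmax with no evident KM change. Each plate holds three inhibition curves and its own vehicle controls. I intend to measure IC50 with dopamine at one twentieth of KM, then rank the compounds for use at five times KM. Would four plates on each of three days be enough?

Day-to-day variation in expression is largely handled by your controls on every plate. What affects the schedule more is that you will rank at one substrate load and use the ranking at another. Substrate shifts a carrier among its conformations, so compounds with different conformational preferences gain or lose potency unequally.

In the related serotonin transporter, substrate builds up the inward-facing form, and an inhibitor favouring it can gain about threefold while noise conceals its effect on KM. Your transporter may have a different slowest step, so this is only a suspicion, but you could discard your best compound however many replicates you ran.

Those Vmax and KM descriptions don't guarantee fixed potency, so book twelve plates a day, one per compound. Put full curves at 0.05, 1 and 5 times KM on each, with linear uptake and equal preincubation. Calculate IC50 at low dopamine over IC50 at high dopamine. A confidence interval wholly above 1 would reveal an uncompetitive component. Assign mechanisms afterwards, and rank on the high-dopamine curves.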